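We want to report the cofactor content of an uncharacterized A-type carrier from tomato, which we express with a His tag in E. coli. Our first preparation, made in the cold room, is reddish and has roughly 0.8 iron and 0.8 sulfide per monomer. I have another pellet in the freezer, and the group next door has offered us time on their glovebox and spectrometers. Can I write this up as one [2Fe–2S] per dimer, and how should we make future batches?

The usual approach is to accept good iron and sulfide numbers as proof of an intact cluster, but an altered protein can give good numbers too. Air can turn [4Fe–4S] into [2Fe–2S], or shift a cluster between cysteines, as in yeast Fep1. Moving blindly into the glovebox has its own risk. It suits mouse ISCA2, yet tagged mouse ISCA1 can precipitate there despite keeping its cluster in air. Labs do not all see the same behavior, so find out how your protein responds.

1. Halve the frozen pellet. Purify one half in air and one next door, matching buffers and temperature.
2. Start with the UV-visible band shapes, sealing the anaerobic cuvette. Use resonance Raman to settle doubts.
3. Treat a difference as possible oxygen damage and adopt the glovebox, even if it gives less protein.
4. Given matching spectra, adopt the route with more cluster: soluble monomer in moles, times the lower of iron and sulfide per monomer, divided by two.
5. Should only the aerobic half survive, compare induced and uninduced ⁵⁷Fe-grown cells by Mössbauer spectroscopy before naming the cluster. That identifies the form in E. coli, which may differ from the form in tomato.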